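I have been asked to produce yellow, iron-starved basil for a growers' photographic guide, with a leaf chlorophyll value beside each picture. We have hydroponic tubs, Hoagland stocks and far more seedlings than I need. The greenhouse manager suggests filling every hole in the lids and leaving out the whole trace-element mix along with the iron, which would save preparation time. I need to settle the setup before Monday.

Both shortcuts could leave me with greener pictures. In Arabidopsis, iron-starved roots also admit manganese and zinc, which seem to cause part of the yellowing. Crowding, or diluting both metals, eases it. Dropping all the trace elements would also risk photographing mixed deficiencies.

I cannot assume basil behaves the same way, so I will run a pilot.

I will omit just iron, retain normal manganese, zinc and sulphate, and try one, four and eight plants per 400 ml. Each density gets replicate containers, iron-fed partners and the same renewal days. Since supply per plant is concentration × volume ÷ plant number, I expect the solitary plants to yellow most if the effect carries over.

I will extract discs from newly formed leaves in pure acetone in the dark. From the absorbances, 7.05 × A661.6 + 18.09 × A644.8 gives chlorophyll in µg/ml, which I multiply by extract volume and divide by disc area. Those values will decide the density. If everything stays green, I will measure leaf manganese, zinc and iron before suspecting contamination.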